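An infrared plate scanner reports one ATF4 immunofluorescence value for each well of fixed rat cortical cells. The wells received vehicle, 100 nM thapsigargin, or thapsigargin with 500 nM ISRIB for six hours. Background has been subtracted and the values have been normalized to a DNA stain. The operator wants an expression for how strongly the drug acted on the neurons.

Measure neuronal translation alongside ATF4, using homopropargylglycine labeling and MAP2 imaging.

Stress shifts a signal from V to S, and drug moves it to D, so reversal is R = (S − D)/(S − V). Wells sum their cells, giving

R(well) = wR(neurons) + (1 − w)R(others),

where w is the neuronal share of induction.

ISRIB suppresses ATF4 in non-neuronal neighbors, as in HEK293 cells, but barely in neurons. With large w, R(well) stays small although translation partly recovers. PERK inhibition suppresses ATF4 in both populations, so it is not equivalent. Reports are sparse and conflicting, so compare both drugs yourself.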